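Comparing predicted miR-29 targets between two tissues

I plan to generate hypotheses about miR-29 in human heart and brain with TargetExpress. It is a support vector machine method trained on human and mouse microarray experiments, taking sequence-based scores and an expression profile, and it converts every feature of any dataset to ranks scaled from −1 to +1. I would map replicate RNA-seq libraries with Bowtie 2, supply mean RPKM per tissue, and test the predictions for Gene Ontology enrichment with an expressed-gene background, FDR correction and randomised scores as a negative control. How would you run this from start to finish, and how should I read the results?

The obvious reading is that high-scoring genes are the likeliest miR-29 targets in each tissue, and that enriched terms suggest processes it may regulate there.

To get those lists, check and trim the reads, map them with Bowtie 2 to a reference transcriptome, and confirm that replicates agree. Calculate mean RPKM per tissue and apply one expression cutoff, such as 1 RPKM. Run TargetExpress on each profile with identical miR-29 sequence scores and the same prediction threshold. Test shared and tissue-specific targets against the appropriate expressed-gene background with FDR correction, then repeat with randomised scores, which should give little enrichment.

What could undo this is feeding RPKM to a model trained on array intensities, since their ranges and distributions differ greatly. However, the model sees only ranks scaled from −1 to +1, which removes those differences. The platforms would have to order genes very differently for it to matter, and they broadly agree, apart from the weakly expressed genes that your cutoff largely removes.

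The obvious reading therefore holds. Expect collagen and extracellular matrix terms to be prominent, particularly in heart. Because the sequence scores are identical, differences between the lists reflect which candidates each tissue expresses, and how strongly. Treat them as tissue-specific hypotheses, and take the best forward to miR-29 inhibition or 3′ UTR reporter assays.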